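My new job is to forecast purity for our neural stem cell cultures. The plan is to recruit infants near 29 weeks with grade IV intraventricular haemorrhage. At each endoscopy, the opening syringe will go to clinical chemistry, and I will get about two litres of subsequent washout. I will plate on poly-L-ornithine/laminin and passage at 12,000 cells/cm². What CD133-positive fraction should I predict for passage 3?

I get nearly all the volume, but someone else gets what comes out first. That could matter more than the litres. When something seeps slowly into a still pool, draining the pool collects days of seepage, whereas a quick flush afterwards collects leftovers.

So the stem cells escaping from the germinal zone are probably most strongly represented in the syringe going to chemistry. I can't derive a percentage from that idea, and it remains unproven. What is known, from only a handful of infants, is that washout gives cultures about a quarter positive, and the opening fluid gives more than twice that. I mustn't assume that stem cell medium will even things out. If I promised 60%, I could spend months troubleshooting perfectly good reagents.

I'll forecast about 25% for the plan as it stands, and propose that we culture the undiluted, pre-irrigation CSF instead. I'll ask the clinical team how much chemistry really needs, and whether the remainder of that syringe can come straight to me. I'll spin it at 370 × g for 10 minutes and plate it with no washout added. For that culture I can reasonably forecast about 60%.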